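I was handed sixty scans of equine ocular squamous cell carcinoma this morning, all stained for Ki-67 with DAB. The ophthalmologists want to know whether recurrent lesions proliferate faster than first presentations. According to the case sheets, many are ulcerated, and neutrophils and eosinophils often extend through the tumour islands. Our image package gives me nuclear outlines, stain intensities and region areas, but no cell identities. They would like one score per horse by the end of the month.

My first thought is that granulocytes do not divide, so they should only dilute the percentage. But that assumes they stay blue. They often take on a faint nonspecific brown, and if they pass the threshold more often than carcinoma cells do, the percentage rises. Switching to positives per mm² would still count them. I could end up calling the recurrences more proliferative just because they are more inflamed.

So I will look at the granulocytes first. If they are unstained, dilution is the real concern and a stricter cutoff offers less. If they are tan, I need to separate nuclei by intensity.

I will outline each entire tumour, omitting ulcers, glands, large vessels and lymphoid aggregates. I will also record inflammatory cells relative to tumour cells as negligible below 1%, mild at 1–10% or marked above 10%.

Next I will take mean DAB from each nuclear centre. With 0 darkest and 255 lightest, I can start with strong below 70, moderate at 70–120, weak at 120–170 and negative beyond that. Tuning these limits deserves most of my time. On the most inflamed slides, I will move the strong boundary until recognisable granulocytes drop out and convincingly labelled carcinoma nuclei stay in. Before locking it, I must compare staining protocols and scanners.

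Each horse's score will be its strong count divided by tumour area in mm². That misses paler cycling cells, so I will save every class count and percent positive too.

Finally, I will check overlays where granulocytes crowd together, compare against hand counts, flag markedly inflamed cases as unreliable and rerun the comparison without them. I cannot borrow hotspot cutoffs for this score. Nor can I claim that every dark nucleus is carcinoma, which would take cytokeratin and Ki-67 double labelling.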